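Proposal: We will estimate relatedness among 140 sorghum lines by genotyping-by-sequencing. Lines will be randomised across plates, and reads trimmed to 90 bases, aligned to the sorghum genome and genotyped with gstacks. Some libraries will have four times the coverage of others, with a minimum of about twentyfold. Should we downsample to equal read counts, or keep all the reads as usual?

Review: Uneven coverage raises fears of missed heterozygotes, but twentyfold is ample for a diploid.

I paused longer over matching loci across very deep samples. When records are matched by resemblance, extra data can hurt, possibly because accumulated errors make one item look like a family of repeats. In reference-free work, cstacks can silently lose most shared tags, especially deep ones, so that the best libraries appear full of gaps.

That loss requires a catalogue built by comparing the samples' sequences with each other. Your loci are defined by their positions on the sorghum genome, and cstacks never runs. Downsampling would only discard evidence. Keep all the reads, and genotype from the alignments with your normal filters.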